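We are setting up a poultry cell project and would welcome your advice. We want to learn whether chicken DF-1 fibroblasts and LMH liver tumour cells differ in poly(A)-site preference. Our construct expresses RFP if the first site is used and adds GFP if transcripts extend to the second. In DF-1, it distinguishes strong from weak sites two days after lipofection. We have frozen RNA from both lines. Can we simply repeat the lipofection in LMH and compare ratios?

That comparison could return a false tie. A transient reporter may distinguish sites perfectly well yet miss a difference that the cells' own genes display. Placing it in chromosomes can restore that difference, so I would build stable pools.

1. Flank a doxycycline-inducible version with piggyBac repeats, providing rtTA and a selectable marker. Use your weak first site to keep GFP detectable, and make a control without that site.
2. Introduce each construct with transposase into both lines, in three independent transfections, and keep the pools polyclonal.
3. Passage under selection for around two weeks, until a parallel unselected culture without transposase has lost inducible fluorescence.
4. Add doxycycline to both lines on the same day and run cytometry about 48 hours later.
5. In RFP-positive cells, compute the reporter's median log2(RFP/GFP) minus the same line's control median. The higher line favours the first site.

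This advice rests on sparse evidence that may not extend to chicken cells. Use your frozen RNA to check the direction by RT-qPCR across several genes, including some with intronic sites.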